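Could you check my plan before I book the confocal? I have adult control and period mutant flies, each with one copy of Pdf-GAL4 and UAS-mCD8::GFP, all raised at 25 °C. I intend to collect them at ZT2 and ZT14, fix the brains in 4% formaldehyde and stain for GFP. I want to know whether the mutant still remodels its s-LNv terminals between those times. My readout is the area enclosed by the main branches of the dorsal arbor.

Go ahead with fixation. It causes trouble in these terminals when the aim is to count the thin filopodia on the boutons, which disappear even from well-shaped specimens and need to be imaged in freshly dissected, unfixed brains. You are measuring the territory of the main branches, and fixed tissue is suitable for that. It also lets you collect many flies close to each time point.

1. Entrain both genotypes to the same light cycle for at least three days. Keep your matched temperature and reporter dose, since temperature and membrane-targeted GFP may each influence remodelling.
2. Collect within a narrow window around each time, alternating genotypes. Keep the ZT14 flies in darkness until you process them.
3. Dissect without pulling on the dorsal brain, where stretching would distort the area.
4. Fix every batch for the same time, for example 20 minutes at room temperature in your 4% formaldehyde. Wash, block and stain with shared antibody solutions.
5. Mount with the posterior surface towards the coverslip, using spacers so that you do not flatten the arbor.
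6. Acquire stacks through the whole dorsal terminal with constant settings.
7. Code the files and make maximum projections. Starting at the first dorsal branch point, draw the smallest convex polygon containing the main branches and record its area. If you measure both hemispheres, average them so that each brain counts once.
8. Fit a model with genotype, time and their interaction. The interaction tests whether the morning-to-night change differs in the mutant. Report that change for each genotype with its confidence interval.

If you find an important difference in shape, confirm it with a cytosolic reporter. Describe your result as a change in arbor spread, which is what this design measures.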